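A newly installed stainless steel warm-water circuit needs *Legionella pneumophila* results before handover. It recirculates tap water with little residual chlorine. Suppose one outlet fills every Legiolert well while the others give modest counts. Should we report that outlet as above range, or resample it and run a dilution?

1. Keep the trays before choosing, because neither option identifies what grew. False positives confined to one location are known from one port on a copper-silver-treated PVC loop, and are a possibility in steel.
2. Run *L. pneumophila* qPCR on five to ten random positive wells from every outlet, since one cannot vouch for another. Include a spiked aliquot to show that amplification works.
3. If the saturated outlet confirms, report it as above range and dilute a fresh sample for a number. If only its spike amplifies, flag the count as unreliable and use plates.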